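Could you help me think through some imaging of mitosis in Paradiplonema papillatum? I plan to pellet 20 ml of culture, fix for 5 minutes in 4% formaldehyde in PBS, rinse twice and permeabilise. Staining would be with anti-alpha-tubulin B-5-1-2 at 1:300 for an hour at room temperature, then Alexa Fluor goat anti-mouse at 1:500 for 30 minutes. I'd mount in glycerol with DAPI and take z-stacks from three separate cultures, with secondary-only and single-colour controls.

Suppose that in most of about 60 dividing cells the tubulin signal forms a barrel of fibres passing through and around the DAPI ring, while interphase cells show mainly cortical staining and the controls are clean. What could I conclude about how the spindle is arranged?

You could conclude that the spindle is barrel-shaped, with microtubules running both through and around the ring of chromatin, provided the fibres can be followed through individual optical sections.

Might the antibody or the short incubation create that pattern? It is very unlikely. B-5-1-2 recognises alpha-tubulin across a wide range of eukaryotes, and an hour is a routine incubation. Poor penetration or epitope preference would hide fibres, whereas you see them even inside the ring. Cross-reactivity would hardly produce a fibrous barrel specific to division alongside the expected cortical array in interphase. Clean controls exclude secondary binding and bleed-through, and about 60 cells from three cultures support this being the typical arrangement.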